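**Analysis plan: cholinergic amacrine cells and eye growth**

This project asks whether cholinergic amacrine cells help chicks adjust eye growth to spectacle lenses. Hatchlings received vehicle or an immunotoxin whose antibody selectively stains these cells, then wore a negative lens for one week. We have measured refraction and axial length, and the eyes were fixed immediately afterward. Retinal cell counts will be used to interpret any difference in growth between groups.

Before assigning a growth effect to cholinergic cells, we will assess every retinal layer. Counting only amacrine and ganglion cells could overlook the largest unintended lesion, because a conjugate that stains selectively may still kill horizontal cells as efficiently as its target. We do not know whether this happens in chicks.

Vertical sections from equivalent eccentricities will be labeled for ChAT, calretinin and Brn3a, with DAPI for thickness. Control tissue will first establish which horizontal cell subtypes calretinin reveals, and we will add markers for those it misses.

Each class will be identified by depth and morphology and counted per millimeter, with birds as replicates. Its depletion, 1 − (treated density / control density), will be set against cholinergic depletion and judged by size and uncertainty. Unexpected losses will require a second marker, since weaker expression can resemble death.

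Substantial loss elsewhere, or missing horizontal cell counts, will restrict our conclusion to an effect of treatment on growth. The cholinergic role would then need an independent, more selective test.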